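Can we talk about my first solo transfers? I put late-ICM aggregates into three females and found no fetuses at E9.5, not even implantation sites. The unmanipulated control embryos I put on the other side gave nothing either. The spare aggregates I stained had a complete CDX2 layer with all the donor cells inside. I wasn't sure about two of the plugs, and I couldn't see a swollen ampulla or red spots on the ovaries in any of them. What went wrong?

Most likely your recipients weren't pseudopregnant. The controls failed too, the plugs were doubtful and you saw no signs of ovulation, while the staining suggests your aggregates were fine.

1. Fix recipient selection first. Pair females in visible oestrus with proven vasectomised males, check early next morning, and use only definite plugs. Look for a swollen ampulla at 0.5 days, or corpora lutea at 2.5 days, when the ampulla is normally no longer swollen. If the expected sign is missing, use another female, so prepare spares.

2. Check the timing. Count the plug morning as day 0.5 and put blastocysts into the uterus at 2.5 days, even if the embryos are older.

3. Delivery is the other possibility on a first attempt. Practise with dye or beads in a cadaver, make sure the tip slides freely in the lumen, use minimal medium and air, and check the pipette afterwards for retained embryos.

Before spending more aggregates, put six to eight fresh control blastocysts into each horn of two or three verified recipients, with an experienced colleague doing one side. Look at E7.5. Implantation on both sides means you are ready, while success only on theirs points to your technique. If both fail, check the transfer medium, warming and recipient colony.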